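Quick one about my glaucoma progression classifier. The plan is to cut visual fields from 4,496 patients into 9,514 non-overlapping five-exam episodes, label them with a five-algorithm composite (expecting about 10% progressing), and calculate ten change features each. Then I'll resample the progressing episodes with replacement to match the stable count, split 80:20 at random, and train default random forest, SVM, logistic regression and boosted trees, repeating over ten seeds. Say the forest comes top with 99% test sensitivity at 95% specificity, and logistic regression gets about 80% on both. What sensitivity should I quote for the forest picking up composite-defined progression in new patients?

The trouble is that you resample before splitting. You have roughly 950 progressing episodes and 8,560 stable ones, so balancing creates about nine copies of each progressing episode. After an 80:20 split, virtually every progressing test episode will have an identical copy in training. A default random forest grows deep trees that can memorise those rows, whereas logistic regression cannot, so the leak could also explain the ranking. Ten seeds just repeat it ten times.

Split by patient first, since patients contribute about two episodes each, and oversample or apply class weights only within the training folds. Choose the threshold for 95% specificity using validation data inside those folds, then evaluate on untouched patients, with confidence intervals bootstrapped by patient.

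The forest may still do well, because the features and labels come from the same fields, but expect its sensitivity to drop, possibly a long way. The logistic model's 80% is no substitute estimate. You don't have a sensitivity to quote yet, so report the one from the patient-level rerun.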